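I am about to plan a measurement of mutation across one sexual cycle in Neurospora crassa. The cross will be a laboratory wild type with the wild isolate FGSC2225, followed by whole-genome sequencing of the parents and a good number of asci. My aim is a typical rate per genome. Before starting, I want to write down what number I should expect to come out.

My first instinct is to expect about 135 point mutations from each parental genome, the average for strains proficient at repeat-induced point mutation (RIP). But FGSC2225 gains only about 5 per cycle, even with a proficient partner. If my laboratory strain is near average, I should expect about 140 distinct mutations per ascus, nearly all on its chromosomes. Dividing by two would give 70, which describes neither parent. The progeny would still show abundant RIP, so nothing in the pooled data would warn me.

A natural defect in rid is the probable cause, though mating type, background, and the number or mappability of repeats may matter too. My analysis is the same in any case.

First, I will call variants absent from both parents and count each once per ascus. Second, I will use the surrounding polymorphisms to decide which parental genome each arose in. Third, I will identify duplicated regions with good coverage in each parent, so that I do not mistake missing reads for missing mutations. Fourth, I will search those regions for clustered C-to-T or G-to-A changes, keeping a separate tally for each parent.

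Then I have to interpret the tallies. Proficient strains vary widely, so my laboratory strain may land well away from 135, and a gap between the parents is not enough to call either deficient. The sign I need is that one contributes almost none of the clustered changes, ascus after ascus. If both contribute plenty, I can average them.

I will record the partner and which strain served as the female, since a low value for FGSC2225 will describe its native repeats in that arrangement. If the pattern is as I expect, FGSC2225 gets its own row in the table, and my typical rate will be the laboratory genome's mutations divided by the number of asci, with no halving.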